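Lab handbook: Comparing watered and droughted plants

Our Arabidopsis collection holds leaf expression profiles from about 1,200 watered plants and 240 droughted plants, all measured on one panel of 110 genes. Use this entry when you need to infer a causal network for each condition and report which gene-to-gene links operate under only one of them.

1. Resample the 240 droughted plants with replacement, at full size, many times. Fit a graph each time and call the fraction containing an edge D. Frequencies capture instability that a single graph hides.
2. Do likewise with all 1,200 watered plants to get W. Rank watered-only links by W − D. Resist equalizing the groups here. Although extra plants expose weak shared links that look condition-specific, discarding plants also hides real differences, which usually hurts more.
3. Now fit graphs to repeated draws of 240 watered plants, without replacement, to get M. Rank drought-only links by D − M. This tends to shrink the subtracted term while preserving all the drought evidence, so overall ranking quality (AUROC) typically holds or improves.
4. Simulate network pairs at our sample sizes and set each list's cutoff there, for example by maximizing F1. The scores are heuristic, and weak shared links can still reach the watered-only list.
5. If precision is your priority, also test D − W for drought-only links in those simulations, because matching does not reliably improve precision-recall performance.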